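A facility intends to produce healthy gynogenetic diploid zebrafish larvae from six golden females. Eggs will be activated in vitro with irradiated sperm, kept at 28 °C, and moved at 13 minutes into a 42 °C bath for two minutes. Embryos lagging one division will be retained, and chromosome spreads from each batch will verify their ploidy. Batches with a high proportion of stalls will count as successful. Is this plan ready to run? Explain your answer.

Model answer: One might fear that haploids will be mistaken for diploids, but the spreads will distinguish 25 chromosomes from 50.

The weaker point is that success is defined by an immediate response to a damaging procedure, when the goal is a healthy animal days later. Producing a change and surviving its production are different things. In a rapidly developing system, a moment that serves well for the first can serve badly for the second.

In this plan, the stall reports that a division was blocked, and the inherited start time determines what the heat strikes. At 13 minutes the pronuclei are still converging, and tolerance is poor. The facility will therefore overrate its batches, since most embryos can be abnormal or dead by the next day even after a clean stall. It might then blame the mothers' recessive mutations for all of the loss.

The plan needs revising. Neither the frequency of stalls nor the cleavage at which they occur predicts health, which depends on the stage heated. For unknown reasons, tolerance is highest for about two minutes as fusion ends and before prophase begins, and has fallen again by the other established time of 22 minutes. The default should be 18 minutes. Because the evidence is limited and stages can shift, the facility should stain unshocked embryos fixed every two minutes from 10 to 30, then shock siblings at two-minute steps around the end of fusion, including the established times. Batches should be judged on one-day morphology and swim bladders at five to seven days, with every denominator recorded.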